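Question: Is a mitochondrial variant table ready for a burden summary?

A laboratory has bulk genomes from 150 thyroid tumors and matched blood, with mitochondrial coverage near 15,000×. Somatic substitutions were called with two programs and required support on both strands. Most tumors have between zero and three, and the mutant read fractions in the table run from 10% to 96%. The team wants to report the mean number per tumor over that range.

Yes, count the calls as planned. Deep mitochondrial sequencing can give inflated counts when calls at about 1–5% are included, because systematic errors, often seen as excess T>G, can survive two callers, a matched normal and strand filters. Here the lowest fraction is 10%. No calls fall in the affected range, so there are no low bins to investigate and no reason to change the threshold or order error-corrected libraries.

1. Apply the routine filters. Each call should come from both programs, have at least two supporting reads per strand and be below 1% in blood. Remove the error-prone positions 513–525 and 3105–3109 if the pipeline has not already done so.

2. Count the remaining substitutions in each tumor. Work from the full sample list, because tumors with no mutations will be missing from the variant table and must be entered as zero. Leaving them out would inflate the average.

3. Divide the total by 150 to obtain the mean. Show how many tumors have zero, one, two or more mutations, and obtain a confidence interval by resampling tumors.

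4. Include the customary spectrum plot by strand and trinucleotide context. Expect mainly heavy-strand C>T and light-strand T>C changes. Display the control region separately, since its bias runs the other way.

5. Compare the mean and any recurrent sites with independent thyroid cohorts where available. Restrict those cohorts to the same range of read fractions, because burden depends on the cutoff as well as the tissue.

6. Report the result as somatic substitutions per tumor at 10% heteroplasmy or higher, and state the depth and filters used.

This figure answers the team's question directly. It makes no claim about how common mutations are at lower fractions.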